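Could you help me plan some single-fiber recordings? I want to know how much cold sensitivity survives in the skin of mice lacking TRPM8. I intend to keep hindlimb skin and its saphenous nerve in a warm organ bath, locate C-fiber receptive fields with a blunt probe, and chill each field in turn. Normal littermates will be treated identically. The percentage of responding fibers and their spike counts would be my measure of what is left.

Data like these arise in two stages: the probe selects the fibers, and cooling describes only those selected. In this knockout, probing can miss C-fibers that fire about three times as many spikes as ordinary cold responders, even though they are mechanosensitive. They activate near 32°C and adapt quickly. A 30–32°C bath may leave them already adapted, or they may be too scarce to turn up in your sample.

The essential addition is a second search of the same knockout filaments, using cold itself.

1. Hold the bath at 33–35°C and increase its flow.
2. Split filaments until each has C-fiber activity and one to five mechanical receptive fields. Set the gain on those, and collect your probe sample.
3. Move a 1 cm³ ice cube slowly just above the corium, never touching it, and watch for immediate, brisk firing.
4. Isolate each spot with a ring and confirm a single unit. Cool it to about 7°C over 60 seconds, then test its mechanical sensitivity.
5. Score more than three spikes as a response. Compare spike count, peak rate, threshold and the share of spikes in seconds 16–60. Expect about a quarter in the adapting class and over half in ordinary responders.
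6. Cool every strong, adapting unit from both 34°C and 30°C, counterbalancing the order. If the strong response vanishes from 30°C, repeat any prevalence sample collected at that baseline.
7. Calculate the percentage of responders from probe-found units only, although it may be low. List ice results separately, as positive filaments per filament tested.

If ice adds nothing after about 100 filaments, probing is probably sufficient for mechanosensitive fibers at that baseline. If it adds fibers, start by trying both searches at 33–35°C in knockouts and littermates, with equal search effort.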